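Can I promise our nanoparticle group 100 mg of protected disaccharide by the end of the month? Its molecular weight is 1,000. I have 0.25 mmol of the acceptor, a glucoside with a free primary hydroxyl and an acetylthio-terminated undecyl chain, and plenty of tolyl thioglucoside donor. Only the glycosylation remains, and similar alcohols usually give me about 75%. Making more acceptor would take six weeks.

The customary method, adding promoter to a mixture of both sugars, could waste your whole stock. Your acetylthio group is a thioester that the promoter probably attacks as well, and premixing can yield almost nothing with either NIS/TfOH or p-TolSCl/AgOTf.

Your deadline depends on keeping the acceptor out until activation is finished. Dry the donor over sieves in dichloromethane (0.1 M) and chill to −78 °C. Introduce AgOTf (3 equivalents), wait five minutes, and inject p-TolSCl (1.0 equivalent, never more). When the donor spot has gone, slowly add acceptor (0.9 equivalent). Bring it to −20 °C over an hour, quenching with diisopropylethylamine on completion.

Roughly 70% is possible this way, though few pairs have been examined, so assume half. You would need 100/(1,000 × 0.50) = 0.20 mmol of acceptor. Spend 0.025 mmol on a rehearsal, checking the mass and the thioester carbon near 195 ppm. The remaining 0.225 mmol covers the order at 45% or better. Make your promise once the rehearsal comfortably clears that figure.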